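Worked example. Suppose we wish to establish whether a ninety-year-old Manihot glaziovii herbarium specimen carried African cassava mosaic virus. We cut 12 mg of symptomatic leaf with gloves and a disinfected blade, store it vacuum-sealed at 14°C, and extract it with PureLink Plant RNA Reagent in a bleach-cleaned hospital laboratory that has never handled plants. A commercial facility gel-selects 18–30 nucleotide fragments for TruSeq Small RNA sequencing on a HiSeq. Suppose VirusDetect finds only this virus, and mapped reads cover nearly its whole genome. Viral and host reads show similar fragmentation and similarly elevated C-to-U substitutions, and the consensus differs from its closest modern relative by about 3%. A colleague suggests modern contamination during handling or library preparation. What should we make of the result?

I find it helps to follow one viral small RNA. It is cut by the plant's Dicer enzymes to 21–24 nucleotides, and then the leaf is pressed. As water leaves, nucleases stall. For ninety years the molecule lies beside the host's RNA, occasionally suffering a broken backbone or a cytosine deaminated to uracil. Could it be lost before measurement? A cool, dry, sealed wait adds little to those decades, and when it is finally wetted, the reagent suppresses nucleases. Being short already, it has a good chance of passing gel selection with its scars intact.

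Now I follow a modern intruder. It has little opportunity to enter on a clean blade or in a laboratory without plants, although the commercial facility could introduce it from another library. Either way, it spends hours or days in mild buffers and freezers, acquiring almost no deamination. To supply a nearly complete consensus, such molecules would have to dominate the viral reads, which would then look much fresher than the host's. Instead, the two are similarly damaged.

Could it have arrived long ago as dust from a neighbouring sheet? It would then have aged, but surface traces are unlikely to yield almost a whole genome against 12 mg of leaf, and this leaf has symptoms of its own.

I would accept that the specimen carried African cassava mosaic virus. The matching damage is the strongest evidence against modern contamination. The 3% difference cannot date the sequence, but it adds support by arguing against carryover of a known isolate.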